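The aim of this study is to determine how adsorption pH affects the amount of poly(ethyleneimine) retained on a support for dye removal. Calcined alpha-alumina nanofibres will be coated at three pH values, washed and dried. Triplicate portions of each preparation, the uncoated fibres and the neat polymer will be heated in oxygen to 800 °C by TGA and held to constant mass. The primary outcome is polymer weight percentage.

Loading will be calculated directly from blank-corrected mass loss. This calculation can overstate polyamine content on oxidized carbon nanotubes, which apparently burn with their coating and should be assessed by nitrogen analysis. Our support is calcined alumina, which cannot burn, so the additional loss after coating belongs to the polymer and no nitrogen balance is needed.

Using final percentage losses, L, on a dry basis, we will calculate polymer wt% = 100 × (L_coated − L_alumina)/(L_polymer − L_alumina). We will report the mean and standard deviation at each pH.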